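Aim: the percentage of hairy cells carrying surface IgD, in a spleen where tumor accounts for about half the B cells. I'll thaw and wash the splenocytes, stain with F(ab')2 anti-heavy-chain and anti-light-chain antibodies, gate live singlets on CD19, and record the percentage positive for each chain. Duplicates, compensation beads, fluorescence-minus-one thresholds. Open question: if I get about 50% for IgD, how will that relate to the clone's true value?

The F(ab')2 reagents avoid Fc-receptor binding, and washing removes most loosely adsorbed immunoglobulin, little of which would be IgD. Thawing and singlet gating could preferentially lose the large hairy cells, but that would only worsen the main difficulty, which is that CD19 labels normal B cells too.

About half the gated cells will be normal, and most normal splenic B cells carry IgD. The measured percentage is therefore approximately the average of the tumor and normal percentages. If roughly 60–80% of normal cells are positive, they contribute 30–40 of the 50 points observed, leaving the clone at about 20–40%. If nearly all are positive, the clone could be negative. Compensation and fluorescence-minus-one thresholds cannot correct this, because the normal cells' staining is real.

A reading of 50% will thus describe the mixed B cells and probably overestimate the clone's value, which cannot be recovered from that number alone. Add CD11c and CD103 to the IgD tube, gate on CD19-positive cells bearing both, and keep the scatter gate wide enough for hairy cells. Confirm light-chain restriction within that gate, then report its IgD percentage.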